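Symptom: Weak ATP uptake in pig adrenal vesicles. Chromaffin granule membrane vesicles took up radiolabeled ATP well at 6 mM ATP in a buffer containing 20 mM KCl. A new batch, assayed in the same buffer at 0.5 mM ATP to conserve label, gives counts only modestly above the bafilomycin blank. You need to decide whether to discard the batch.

Calling this batch inactive could waste healthy vesicles, because the two assays are not comparable. The chloride optimum falls as ATP falls, so a buffer that suited 6 mM ATP can inhibit at 0.5 mM.

1. Maintain ATP with creatine phosphate and creatine kinase, and add magnesium as acetate. Leave out sulfate, phosphate and phosphoenolpyruvate, all of which inhibit uptake.
2. At 0.5 mM ATP, test 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM total chloride, balancing the salt with potassium acetate.
3. Subtract a matched bafilomycin blank at each point and adopt the chloride concentration with the greatest net uptake. Repeat this whenever ATP changes.
4. Judge batch quality by running the new vesicles under the original conditions.

Check oxonol V before suspecting the pump. Most of its membrane potential signal survives chloride levels that abolish uptake, and adding ammonium or nigericin will not reverse this inhibition. The remedy is less chloride.

This behavior is known from bovine vesicles, so let your own titration locate the peak for pig.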